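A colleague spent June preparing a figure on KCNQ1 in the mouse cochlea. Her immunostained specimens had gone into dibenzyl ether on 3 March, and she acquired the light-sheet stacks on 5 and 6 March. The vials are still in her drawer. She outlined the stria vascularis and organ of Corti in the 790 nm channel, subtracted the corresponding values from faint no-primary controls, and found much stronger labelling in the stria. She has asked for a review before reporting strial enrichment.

Her analysis is sound, and she can report the enrichment.

A bright stria deserves a second look when a cochlea has sat in dibenzyl ether for longer than a week or two before being imaged. By then, that tissue can produce enough nonspecific light at 647 nm, and most of all at 790 nm, to dominate genuine staining, even with the fluorophore intact. Images taken from those vials today would be open to that objection.

The interval that counts, though, ends at acquisition. Her stacks were recorded after two and three days in the solvent, comfortably inside the first week, when this background has not been seen. Whatever has happened in the drawer since March cannot alter the files. Her faint controls support the same reading, and subtracting them region by region is an appropriate correction.

She should finish the figure with the existing values, show the variation between animals, and give the clearing and acquisition dates in her methods. There is no reason to restain, change medium or adjust for storage.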